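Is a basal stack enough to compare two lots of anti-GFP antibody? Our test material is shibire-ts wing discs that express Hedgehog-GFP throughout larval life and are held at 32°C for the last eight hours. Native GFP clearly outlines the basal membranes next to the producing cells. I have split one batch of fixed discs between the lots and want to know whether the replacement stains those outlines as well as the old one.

Yes, a basal stack will do. You would need a different design if you were using those outlines to locate recently synthesized Hedgehog. Basal buildup follows constitutive expression, while protein switched on as endocytosis stops appears in puncta with an apical bias. That question calls for timed induction and imaging at every depth.

You are comparing two reagents on a pool you can already see, and its age has no bearing on the answer.

Stain both groups with the same primary concentration, incubation time and far-red secondary. Include discs without GFP for each lot to reveal nonspecific binding. Focus using native GFP, then take matching stacks across the basal surface without saturating either channel.

Draw membrane masks in the GFP channel, subtract background from both channels, and divide antibody intensity by native GFP intensity for each disc. This allows for differences in how much antigen the discs contain. If the two lots give similar ratios and similarly low background, use the replacement.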